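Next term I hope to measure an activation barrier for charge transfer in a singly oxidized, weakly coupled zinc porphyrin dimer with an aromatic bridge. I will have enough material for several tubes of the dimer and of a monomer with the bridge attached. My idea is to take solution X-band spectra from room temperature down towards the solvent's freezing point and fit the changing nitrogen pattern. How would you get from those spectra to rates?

Spectra like these arise as the unpaired electron jumps between two sets of nuclei. The jumps average every hyperfine coupling, resolved or hidden, narrowing the envelope by up to √2, while their finite rate adds broadening. Halved nitrogen couplings and monomer widths can reproduce the room-temperature trace, yet a nitrogen-only exchange simulation can fit poorly. That misfit may stem from leaving out the protons' modulation or simply their static broadening. I would put the protons in explicitly, as follows.

Check that the charge sits on one porphyrin at a time by comparing the near-infrared bands of your monomer and dimer.

Reserve a tube of each for frozen-solution ¹H ENDOR, using, for instance, the Mims sequence at Q-band and 80 K. The signals overlap, so the couplings have to come from simulation. Calculate a DFT spin distribution, bearing in mind that it exaggerates the linker's share in these cations. Keep the pattern inside each fragment, generate tensors from distributed point dipoles, and fit the proportion of spin on the porphyrin to the ENDOR spectra.

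Build a two-site model with four nitrogens and the five largest isotropic proton couplings on each site. This is the central change, and it improves spectral agreement. Judge the accuracy of the rates as a separate matter.

Choose your temperatures with a similarly sized, delocalized dimer, rejecting those at which it broadens. As a guide, biphenyl-linked cations are well described from about 225 to 298 K, whereas anisotropic broadening spoils the fit near 200 K.

Among the ways to set the residual width, a convenient one is to refit your monomer at each temperature with the same couplings and an exchange rate of 10⁻¹⁰ MHz. Freeze that width and fit the dimer's rate alone. Take bounds where the root-mean-square deviation grows by 5%, noting that coupling errors are additional.

Arrange the ENDOR session now, and calculate your barrier only from temperatures that pass the tumbling control.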